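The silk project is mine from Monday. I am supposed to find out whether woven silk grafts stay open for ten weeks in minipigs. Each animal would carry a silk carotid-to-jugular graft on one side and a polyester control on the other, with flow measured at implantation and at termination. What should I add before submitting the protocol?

I should add baseline and weekly ultrasound of both jugulars, plus daily neurological observation. Among goats grafted bilaterally, some develop narrowing of both jugulars and brain swelling within roughly a month, requiring euthanasia, though findings vary by lab. If minipigs with silk and polyester respond likewise, I could lose animals long before my second measurement. Two narrowed veins or any neurological sign will mean urgent veterinary review, even with good flow. I would then try one graft per remaining pig, an unproven safeguard, and keep scanning and observing them all.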